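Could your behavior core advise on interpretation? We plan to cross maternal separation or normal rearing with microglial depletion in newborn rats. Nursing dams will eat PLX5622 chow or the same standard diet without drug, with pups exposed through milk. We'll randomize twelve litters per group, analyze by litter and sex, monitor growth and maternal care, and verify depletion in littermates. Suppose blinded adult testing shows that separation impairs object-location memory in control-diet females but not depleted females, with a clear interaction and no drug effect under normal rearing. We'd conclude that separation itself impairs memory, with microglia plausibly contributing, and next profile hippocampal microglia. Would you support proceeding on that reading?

The claim about separation rests on the control-diet animals, in which randomized litters differ in rearing without receiving any drug. Delivery through milk also means that pups undergo no injections or gavage, so the deficit cannot be attributed to separation combined with a dosing stress. Analysis by litter prevents siblings from inflating the sample, and blinding protects the memory scores. Separation here means the whole procedure, including interrupted feeding and the dam's response at reunion.

The depleted groups require more thought. Separated pups might drink less milk and receive less drug, but verification in littermates would reveal a substantial difference in depletion, and underdosing would tend to preserve the deficit. Apparent protection could also arise if the drug impaired memory so badly that separation could lower it no further. The absence of a drug effect under normal rearing argues against that floor. The clear interaction further means that the inference does not depend on one comparison reaching significance while another narrowly misses.

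Because the dams eat PLX5622, their own microglia are exposed, and altered mothering could soften the effect of separation. Maternal care and pup growth are already monitored, so a large effect of that kind would be visible. Subtler maternal effects remain possible, as do effects on peripheral macrophages that also depend on CSF1R. These would undermine a claim that pup hippocampal microglia had been proved to mediate the deficit. The proposed claim is only that microglia plausibly contribute, which verified depletion and loss of the impairment would support. Repopulation after the drug is withdrawn is compatible with that reading, since the manipulation concerns an early developmental period.

The remaining uncertainty is thus already reflected in the wording, and the next experiment examines the candidate cells directly. Given the supposed results, the interpretation is reasonable for the females tested, and proceeding to hippocampal microglial profiling is supported.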